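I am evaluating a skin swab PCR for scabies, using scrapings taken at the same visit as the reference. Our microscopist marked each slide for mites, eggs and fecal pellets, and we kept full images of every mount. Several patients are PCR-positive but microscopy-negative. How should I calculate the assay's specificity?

The usual move is to call those patients false positives, but your reference may have overlooked cut mites and hatched shells, making specificity look too low. Ask whether these were counted. If not, have all images reread blind to PCR, separately recording mite fragments (mouthparts, body pieces, legs) and eggshell fragments (split shells, halves, and slivers or scraps confirmed by a second reader). Perhaps a third of microscopy positives lack intact mites or eggs, though evidence is sparse. Divide double negatives by all microscopy negatives, with and without fragments counted. Even the fuller reading misses some infestations.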